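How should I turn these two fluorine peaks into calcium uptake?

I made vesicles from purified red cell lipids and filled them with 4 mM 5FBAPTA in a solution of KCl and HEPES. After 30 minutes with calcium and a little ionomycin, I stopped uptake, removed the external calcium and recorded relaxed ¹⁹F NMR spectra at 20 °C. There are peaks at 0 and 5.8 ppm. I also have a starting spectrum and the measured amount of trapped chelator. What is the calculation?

Integrate your two peaks and use the ordinary bound fraction, f = B/(F + B), where F is the area at 0 ppm and B is the area at 5.8 ppm. Multiply f by the trapped chelator concentration, subtract the corresponding starting value, and divide by 30 minutes. That gives the average net uptake rate.

This calculation does fall short in actual red cells. There, some of the calcium complex appears to attach to protein, probably hemoglobin, and its signal near 7.3 ppm broadens into the baseline at 20 °C. Roughly a third of the chelated calcium can go uncounted, which is why those samples should be washed, lysed and read at 37 °C with the extra peak included.

Your vesicles have only their lipids in common with red cells. They contain chelator, salt and buffer, so there is no protein for the complex to attach to. The spectra you recorded at 20 °C are suitable as they stand, and adding an allowance for hidden calcium would inflate your answer.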